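Phos-tag gels are used to measure kinase activity by slowing protein that carries phosphate. A substrate made in bacteria, however, may give a slow band before the assay begins, probably because the host has modified it. The final band then overstates the kinase's work and compresses differences between treatments. More generally, a biological tool chosen for one service may also be producing the very signal under study.

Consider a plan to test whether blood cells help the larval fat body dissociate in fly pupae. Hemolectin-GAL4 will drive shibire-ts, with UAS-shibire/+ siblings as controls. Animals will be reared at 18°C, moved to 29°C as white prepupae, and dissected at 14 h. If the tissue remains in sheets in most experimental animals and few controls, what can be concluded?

Here too an endpoint is being read without knowing what the tool supplies unassisted. The driver stock corresponds to the substrate, shibire to the added kinase, and intact tissue to the slow band. Any delay native to the stock would inflate the apparent need for blood cells.

For fat body this remains a suspicion, but there is a close precedent. The glial driver repo-GAL4, lacking any shibire, can arrest dismantling at 50-70% of neuromuscular junctions at 7 h at 29°C, while UAS-only animals are nearly normal. The effect is unexplained, and thinner evidence suggests a smaller one for Hemolectin-GAL4.

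No requirement can therefore be claimed from two genotypes. Run driver × background strain in the first round, on the same temperature schedule, and report the experimental proportion minus the higher control. If the driver's own rate is high, backcross it or substitute another blood cell driver, also tested alone.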